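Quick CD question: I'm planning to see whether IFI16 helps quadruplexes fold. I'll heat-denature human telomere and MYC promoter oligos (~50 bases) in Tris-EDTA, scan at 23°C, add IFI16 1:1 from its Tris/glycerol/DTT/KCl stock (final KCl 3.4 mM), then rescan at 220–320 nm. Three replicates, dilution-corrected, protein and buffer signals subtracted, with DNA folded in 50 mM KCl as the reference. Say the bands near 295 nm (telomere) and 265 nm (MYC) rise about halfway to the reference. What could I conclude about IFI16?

The signal comes from stacked guanines, so the thing to follow is the DNA's folding state. After heating and cooling in Tris-EDTA, the oligos have little stabilising cation and should be largely unfolded, although MYC may retain some structure. The next addition delivers both IFI16 and potassium, and the DNA can then bind protein, fold around potassium, or do both.

Although 3.4 mM KCl looks small beside 50 mM, folding saturates with potassium. At room temperature, telomeric repeats fold at roughly submillimolar to low millimolar concentrations, and MYC generally needs less. Flanking bases can shift these midpoints, but potassium is in large excess over micromolar DNA, and EDTA does not appreciably sequester it. The carried-in salt could therefore produce the entire halfway rise. It might even produce more, with IFI16 holding some strands unfolded.

Subtracting protein and buffer spectra removes their own ellipticity, but any folding that the buffer causes stays in the final number. A change in the protein's spectrum on binding is a smaller concern, since protein CD is strong near 220 nm but usually weak beside DNA at 265 and 295 nm.

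The result would show that adding the protein stock promotes quadruplex-like structure, but it would not show that IFI16 contributes. Potassium is the likeliest cause of much or all of the rise. Each denatured oligo should be split, with one portion receiving IFI16 and the other an equal volume of matched storage buffer, ideally the protein's dialysate, so that both contain 3.4 mM KCl. Both should be scanned at matched times until stable. A higher plateau with IFI16 would support additional folding or a change in topology, a faster approach to the same plateau would indicate accelerated folding, and overlapping traces would mean no detectable effect.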